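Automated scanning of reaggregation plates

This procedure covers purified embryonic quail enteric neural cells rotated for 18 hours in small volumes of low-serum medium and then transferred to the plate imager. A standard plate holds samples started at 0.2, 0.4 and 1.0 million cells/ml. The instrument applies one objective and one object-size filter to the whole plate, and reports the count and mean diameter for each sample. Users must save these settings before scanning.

1. Set the optics on the densest sample, beginning with 20× phase contrast. Expect its aggregates to be the smallest. Their growth is self-limiting, yet diameter tends to drop once input exceeds about 0.5 million cells/ml.

2. Fix the size filter using that sample, and log small or loose clusters separately. A cutoff borrowed from dilute samples can discard real aggregates and make size look constant.

3. Allow for a disproportionate rise in objects. These cells barely divide, so with equal volume and packing, the count ratio equals the density ratio times the ratio of incorporated fractions, divided by the ratio of mean cubed diameters. Five times the input with a hypothetical 20% drop in diameter gives nearly ten times the count at equal incorporation.

4. Choose enough fields to size at least 50 aggregates in the sparsest sample. Tile whole samples for totals, because aggregates settle unevenly.

5. Pilot both extreme densities with independent preparations. The trend is known from a single laboratory, and its magnitude needs establishing here.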